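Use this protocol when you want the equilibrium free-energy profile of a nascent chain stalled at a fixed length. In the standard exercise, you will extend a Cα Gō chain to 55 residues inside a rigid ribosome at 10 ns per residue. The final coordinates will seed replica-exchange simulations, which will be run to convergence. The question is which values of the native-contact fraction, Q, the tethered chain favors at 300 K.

1. Calibrate the full-length protein against its experimental folding free energy, adjusting contact energy and dihedral barriers by a common factor. These parameters govern the populations you will measure.

2. Build the stalled chain on the stated schedule. Such rapid elongation can inflate Q, which matters when frames from ongoing synthesis are read as evidence of folding. Here growth provides only initial coordinates, and converged sampling retains no memory of the contacts they contained.

3. Hold the length at 55 residues and start replica exchange with the tether in place. Include temperatures high enough to melt any structure, so that the chain can explore freely.

4. Discard the growth and equilibration frames, since they are not equilibrium samples. Apply the routine convergence criteria of repeated trips through the temperature ladder and stable Q histograms.

5. Calculate F(Q) = −kT ln P(Q), where P(Q) is the sampled distribution at 300 K and k is Boltzmann's constant.

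Report the minima as the favored states, and keep the 10 ns building interval.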